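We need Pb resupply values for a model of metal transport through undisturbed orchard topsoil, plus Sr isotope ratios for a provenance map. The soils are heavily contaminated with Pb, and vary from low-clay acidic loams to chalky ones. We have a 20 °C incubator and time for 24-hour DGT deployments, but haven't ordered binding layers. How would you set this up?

Reply: Detection limits can defeat one-day deployments, but that shouldn't trouble you with so much Pb present. The important choice arises because your model needs the soil's own behaviour, while some collectors change the conditions around them. A rate obtained with one of those belongs partly to the collector.

The tempting purchase is TK100, since it captures both metals. However, it gives off protons, which probably liberate sorbed Pb. Its Pb results are about three to ten times those of Chelex, with the widest gap seen in weakly buffered soil, and chalk is no guarantee against it. Your model would replenish dissolved Pb too quickly, especially in the acidic loams.

Order Chelex for Pb and TK100 for Sr, which Chelex holds poorly, particularly in calcareous soil. Deploy them under the same conditions. From the Chelex eluate, calculate the bound mass as M = ce(Vlayer + Veluate)/fe, where ce is the eluate concentration and fe the recovery. Then find cDGT = MΔg/(DAt), from the diffusion layer thickness, diffusion coefficient, window area and time. Divide cDGT by the soil solution Pb concentration, and give that ratio to the model.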